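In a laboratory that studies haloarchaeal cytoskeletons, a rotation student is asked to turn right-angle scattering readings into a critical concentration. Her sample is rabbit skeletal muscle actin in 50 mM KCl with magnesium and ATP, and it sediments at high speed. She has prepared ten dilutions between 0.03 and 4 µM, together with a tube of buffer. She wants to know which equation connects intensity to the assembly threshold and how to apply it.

A single straight line through all ten readings would misplace the threshold, because the samples fall into two regimes. The appropriate equation follows from how protein divides between monomer and filament.

First, conserve mass. Total actin C is the sum of free monomer and polymerized subunits P. Below the critical concentration Cc, almost no filament persists. Above it, free monomer stays near Cc at steady state and the excess polymerizes. Thus P = max(0, C − Cc).

Second, connect polymer to light. For dilute, long filaments of constant thickness, scattering is approximately proportional to polymer mass. Monomers contribute little, so the remaining background can be treated as a constant b. This gives I = b + m·max(0, C − Cc), where m is the signal per unit of polymer.

Third, ask whether m is large enough to measure. With a haloarchaeal actin in molar KCl, material that pellets can give no detectable signal, and a crowding agent such as PEG may be needed. This sample is muscle actin in 50 mM KCl, whose filaments scatter readily. The ordinary assay applies. Adding a crowder would only risk bundling the filaments and moving the threshold.

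The student can therefore proceed as follows.

1. Confirm the stock concentration, since any error carries into Cc.
2. Make sure several dilutions lie below the expected threshold of roughly 0.1 to 0.2 µM.
3. Let all tubes reach steady state at one temperature. Dilute samples nucleate slowly and may need to stand overnight.
4. Read at 90° with fixed wavelength and gain, avoiding dust and bubbles. Repeat some readings later to establish that they have stopped changing.
5. Subtract the buffer reading and fit b, m and Cc by least squares.
6. Check that the upper branch is straight and the residuals show no trend.

The fitted corner is the apparent critical concentration for her buffer and temperature.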